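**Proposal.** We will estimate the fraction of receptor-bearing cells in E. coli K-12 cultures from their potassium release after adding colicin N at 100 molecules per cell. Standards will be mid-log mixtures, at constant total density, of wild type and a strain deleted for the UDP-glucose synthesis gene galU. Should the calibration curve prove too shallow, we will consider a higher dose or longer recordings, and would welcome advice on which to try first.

**Review.** The bottom of this scale rests on a component that has been impaired but never shown to be absent. What survives such a change can produce a sizeable signal when the test makes small demands on it. A plant receptor remodelled to accept a new chemical, for example, still responds somewhat to high doses of its old hormone, probably through lingering affinity.

Here the galU cells probably keep enough glucose-bearing lipopolysaccharide to bind the colicin. The nominal 0% standard will release nearly as much potassium as the 100% standard, flattening the curve, and samples containing true non-responders will appear poorer in receptor-bearing cells than they are. Neither proposed adjustment removes that signal.

Replace the standard first. Loss of precursor supply is not equivalent to loss of a transferase: ΔgalU gives almost wild-type efflux, but ΔwaaG and ΔwaaF give none. Growth testing obscures this by rating both ΔgalU and ΔwaaG partly sensitive. I recommend ΔwaaF, which is resistant in both assays. Keep the present dose, confirm in three independent seven-minute runs that it matches its untreated control, and then rebuild the mixtures with it.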